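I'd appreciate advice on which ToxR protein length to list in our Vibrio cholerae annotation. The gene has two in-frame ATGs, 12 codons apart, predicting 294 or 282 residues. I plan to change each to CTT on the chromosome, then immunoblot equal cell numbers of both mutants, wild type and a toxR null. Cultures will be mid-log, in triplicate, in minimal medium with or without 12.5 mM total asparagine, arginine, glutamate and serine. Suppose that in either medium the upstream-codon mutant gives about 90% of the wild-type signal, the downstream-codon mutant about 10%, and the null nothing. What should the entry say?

I first ask what differs between each mutant and wild type besides the missing start. Could CTT, or a nearby cryptic start, still initiate? CTT is a very poor start codon, unlike GTG or TTG. To explain the 90% signal, it would have to work almost as well as ATG, and I would then expect little loss from the same substitution downstream. Leakage could contribute to the residual 10%, but that would only weaken the case for the long form.

I also notice that the downstream mutation puts leucine at position 13 of any long protein, so stability might not cancel against wild type. Likewise, removing the upstream start could boost downstream initiation. But for the long form to dominate normally, I would need both a severe loss from a conservative substitution and almost complete compensation in the other mutant. That seems unlikely, especially when the two signals sum to about 100% in both media and the null confirms specificity.

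I would list ToxR as 282 residues, starting at the downstream ATG. I would note that start-codon mutagenesis supports this as the predominant form in both media, with the upstream ATG possibly supplying a minor 294-residue form, roughly a tenth of the total.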